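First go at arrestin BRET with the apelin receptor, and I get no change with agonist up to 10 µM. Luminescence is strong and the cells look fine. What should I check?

Check the acceptor and the expression ratio first. Strong luminescence only shows that the donor is expressed, and excess donor buries the response. Measure acceptor fluorescence by direct excitation, then, with the luciferase on the receptor, try donor to acceptor DNA ratios of 1:3, 1:10 and 1:20, keeping total DNA constant.

Next, suspect the agonist, because apelin peptides degrade and stick to plastic. Make fresh [Pyr1]apelin-13 in buffer with 0.1% BSA, using low-binding tubes. A working assay should respond clearly to 1 µM. Read at 37 °C every minute or so for 30 minutes, so that timing isn't a guess.

Then check the receptor construct. The tag must be on the intracellular C terminus, in frame, and the receptor must reach the surface. Inhibition of forskolin-stimulated cAMP would confirm that both receptor and peptide work.

The quickest way to separate these is one plate with the ratio series, donor-only wells and a strong recruiter such as the vasopressin V2 receptor, tagged the same way. If V2 also fails, look at the arrestin construct and whether the filters and substrate suit your BRET pair. If only V2 works, concentrate on your receptor and peptide.

Should the receptor signal but still show no recruitment, cotransfect GRK2, or try untagged receptor with luciferase-tagged arrestin and a membrane-anchored acceptor. If your receptor carries the acceptor and vehicle BRET is already well above donor-only, also try 10 to 100 times less receptor DNA at fixed arrestin, in case spontaneously active receptor is recruiting arrestin before you add agonist.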